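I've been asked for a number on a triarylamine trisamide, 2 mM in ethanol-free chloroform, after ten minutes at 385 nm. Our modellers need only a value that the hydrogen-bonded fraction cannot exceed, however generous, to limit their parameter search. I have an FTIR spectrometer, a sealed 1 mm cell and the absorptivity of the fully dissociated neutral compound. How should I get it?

Ethanol stabiliser competing for the amides would be the usual worry, but this solvent has none.

The easy route counts all missing free N–H absorbance as bonding. Anything estimated that way runs high if a second process adds to the total, just as leftover albumin inflates the protein measured in isolated fat cells. Here light makes radical cations, and a few percent can alter the spectra of several times as many molecules, probably through mixed-valence association. So I may well overcount.

Could that spoil my answer? It would if I were claiming that light increases bonding. But the modellers want a ceiling, and an overcount is still a valid ceiling.

I'll use the ordinary calculation, then: integrate the free band near 3433 cm⁻¹, take α = 1 − A/(cℓε) with the total concentration, and send that as the maximum they asked for.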